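A parasitologist naturally assumes that a protein tagged for destruction works normally until destruction is induced. In Toxoplasma, however, a fluorescent degradation tag on a kinase can already impair gliding, probably through its bulk. Removing the kinase then makes gliding no worse, so it seems dispensable.

Similarly, a bacterial protein fused to a reporter enzyme may fail to enter host cells, yet enter well with the reporter at its other end. Possibly a signal is hidden or folding disturbed. In each case the protein is present, but the means of studying it has changed its behaviour.

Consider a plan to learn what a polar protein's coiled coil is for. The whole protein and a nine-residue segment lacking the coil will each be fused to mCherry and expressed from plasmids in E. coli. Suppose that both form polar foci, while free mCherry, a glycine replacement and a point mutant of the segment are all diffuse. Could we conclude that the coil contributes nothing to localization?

This design combines a deletion with a label, and two alterations can conceal one another when both affect a molecule's contacts. As with the kinase, removing something would seem harmless because of the tag. The difference is that this tag may replace the function, where those above spoil it. If foci need both the segment and pairing between tags, all three controls will be diffuse, and an important coil will be dismissed.

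The conclusion would therefore be unsafe. Though nominally monomeric, mCherry apparently associates enough to substitute for a dimerization domain, and relocating it would not test this. Fuse the segment to monomeric superfolder GFP, with lysine or arginine at 206, and to matched dimerizing variants with alanine at 206 or tyrosine at 149. Compare them at similar concentrations, including free tags and the monomer-tagged whole protein. If the whole protein localizes, but the segment does so only with dimerizing tags, report that the segment suffices when dimerized.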